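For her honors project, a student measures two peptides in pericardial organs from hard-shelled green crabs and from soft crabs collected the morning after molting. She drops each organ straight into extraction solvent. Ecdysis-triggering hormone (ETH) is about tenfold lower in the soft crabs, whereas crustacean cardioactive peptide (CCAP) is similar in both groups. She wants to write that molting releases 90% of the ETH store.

**What else could produce this drop?**
ETH is concentrated on the anterior and posterior bars, which are easily left behind when organs turn fragile around molting. That alone can imitate roughly 95% depletion.

**Why is steady CCAP no reassurance?**
CCAP occurs throughout, so losing the bars removes little. A recovery control must sit where the target sits.

**What should she do?**
She should dissect again, confirm both bars before extraction, and compare only intact organs taken just before and after molting. Her existing samples support recovered amounts, but no release percentage.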